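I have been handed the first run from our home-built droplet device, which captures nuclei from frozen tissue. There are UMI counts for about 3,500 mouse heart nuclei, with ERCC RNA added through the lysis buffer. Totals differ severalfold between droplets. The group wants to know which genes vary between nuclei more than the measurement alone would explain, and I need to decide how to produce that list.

Everything depends on what I call technical noise. My instinct is to fit variance = μ + φμ² to the ERCCs, with μ the mean count. But in droplets, spike-ins can be much noisier than endogenous transcripts, whose technical noise is almost Poisson once each droplet's total is accounted for. We are still counting UMIs in droplets, so I will start from there.

Fitting the genes would also set the bar too high. Unequal totals alone give raw counts a φ of var(N)/mean(N)², and the fit would absorb real differences between nuclei as well. An unwarranted φ of 0.1 doubles the baseline at ten UMIs per nucleus.

So I will calculate the baseline.

1. I drop the ERCC rows and total the remaining counts, N_i, for each of the n nuclei.
2. I turn each gene's counts k_i into unlogged fractions, X_i = k_i/N_i.
3. I find its pooled mean, M = Σk_i/ΣN_i.
4. I find its weighted variance, V = ΣN_i(X_i − M)²/(n − 1).
5. I take V = M as technical noise and score the gene by V/M.
6. I repeatedly simulate Poisson(N_i × M) counts, score them identically, and choose a cutoff that controls the false discovery rate.

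The supporting controls are few, other labs' results are mixed, and our device is new, so I need to check. On a log-log plot of V against M, weak genes should hug the identity line. An excess that grows with expression is expected, and I will not refit it away. I will also request a run of uniform RNA solution, which should follow the line almost throughout. High ERCCs would not change my baseline.

Abundant candidates should also clear about 1 + 0.01μ, allowing for slight residual noise. I will report effect sizes and note that uneven lysis, which an RNA solution cannot reveal, could explain some excess.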